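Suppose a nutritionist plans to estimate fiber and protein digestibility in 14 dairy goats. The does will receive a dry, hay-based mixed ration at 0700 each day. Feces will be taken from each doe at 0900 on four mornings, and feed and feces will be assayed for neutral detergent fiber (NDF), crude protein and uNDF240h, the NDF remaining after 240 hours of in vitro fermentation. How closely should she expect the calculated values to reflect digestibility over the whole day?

She should allow for the possibility that they will read low. In dairy cows fed a dry total mixed ration once each morning, fecal uNDF240h can cycle daily. In that cycle, the marker and the calculated digestibility of fiber and protein are lowest 0–4 hours after feeding and peak between about 8 and 20 hours. Its cause is unsettled.

For goats this is a risk, and its size and timing cannot be assumed. If a cycle is present, however, every 0900 sample catches the same part of it. Extra does or mornings would make the estimate more precise and leave the bias intact. The following procedure covers the day whatever the pattern.

1. Sample the ration throughout the collection period.
2. Collect feces from each doe every 2 hours for 72 hours.
3. Dry and grind the samples, and combine equal weights into three 24-hour composites per doe. Pooling saves assays, though not collection labor.
4. Assay the ration and composites, expressing all concentrations on a dry matter basis.
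5. For each nutrient, calculate digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)]. Average each doe's three values.

A composite tracks the mean of its samples, although its agreement with total fecal collection is not established.

Where only one daily visit is possible, about 8 hours after feeding, here 1500, is the first time to try. That hour rests on limited evidence from cows, so test it in four to six does. Stagger collections over three days to cover every 3-hour slot, and compare each doe's all-day composite with a separate pool of her 1500 samples. Keep the hour if the digestibility differences are small and mixed in sign. Otherwise, test another hour or use composites.

Until a single hour has passed that check, the nutritionist should pool around the clock.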